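A little catalase stirred into diluted honey lets bacteria grow in it sooner. Since catalase destroys peroxide, it is tempting to put all the time gained down to honey's peroxide. But the enzyme also eases inhibition by methylglyoxal, another ingredient, for reasons still unsettled.

I mention it because any tool that reaches beyond its advertised target can make that target look more important than it is. Now to your plan.

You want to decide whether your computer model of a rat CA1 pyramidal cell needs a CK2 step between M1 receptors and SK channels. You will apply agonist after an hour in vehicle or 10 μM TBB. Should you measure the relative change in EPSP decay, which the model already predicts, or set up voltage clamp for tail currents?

Decay resembles bacterial growth in having several controls, so a drug can move it by a route you never intended. TBB is your catalase, SK regulation your peroxide, and something else, perhaps NMDA receptors, your methylglyoxal. One difference is that your second effect may exhaust the room for slowing, so I wouldn't try to subtract it away.

CK2 inhibitors can stretch the EPSP on their own, even with SK channels blocked. In TBB the agonist can therefore seem to do nothing while still cutting SK current, and a relative measure hides the altered start. You might write a step into the model that the cell doesn't use.

Choose the tail currents. Record at baseline, in agonist and finally in 100 nM apamin, with TTX and XE-991 present. Include the CK2 step if TBB spares the apamin-sensitive current compared with vehicle. Other groups' results are mixed, so before fitting any EPSPs from treated slices, wash TBB onto a few apamin-treated cells for half an hour and see whether decay slows in your hands.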